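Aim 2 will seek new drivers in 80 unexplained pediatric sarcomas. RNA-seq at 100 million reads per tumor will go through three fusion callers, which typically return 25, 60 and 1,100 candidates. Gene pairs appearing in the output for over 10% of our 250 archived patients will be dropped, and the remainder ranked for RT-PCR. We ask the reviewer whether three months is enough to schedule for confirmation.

The schedule depends on what reaches the bench, and that is decided by a tally fed from three very unequal sources. When a report from any source counts, the tally mostly describes the most error-prone one. Something real and rare can then be rejected because that source often claims it falsely elsewhere.

Here the 1,100-candidate caller will write most of the exclusion list. If it habitually miscalls a pair that truly drives one of these sarcomas, the pair goes, even with all three callers behind it. Rare false calls will meanwhile pass, so you could spend three months on artifacts and leave that tumor unexplained.

Please filter on agreement before frequency, retaining caller identity in archived and new cases. Start with two votes out of three, and count an archived patient only when two callers support the pair in one sample. Apply the 10% cutoff to that figure, provided it comfortably exceeds your commonest driver's prevalence. This counting needs local validation, so run confirmed cases, each omitted from the table, with no exemption for known fusions, since a new driver would get none. Then budget bench time from the surviving list.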